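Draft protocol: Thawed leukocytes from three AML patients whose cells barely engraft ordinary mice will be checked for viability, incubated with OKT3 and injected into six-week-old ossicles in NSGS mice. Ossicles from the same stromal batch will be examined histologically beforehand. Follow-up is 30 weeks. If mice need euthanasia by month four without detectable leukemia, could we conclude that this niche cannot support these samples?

Comments: Badly formed ossicles would be the obvious concern, but your histology covers that.

Less obviously, unwanted cells are being labelled and then deposited in tissue. Where a label relies on the body to finish the killing, cells outside the circulation may escape. This probably explains why OKT3-treated T cells can expand after ossicle injection of weak AML. Graft-versus-host disease could kill your mice before slow leukemia appears, and you would wrongly blame the niche. Laboratories differ on this, so build in a check.

1. Incubate with 1 µg OKT3 per million cells for 15–30 minutes, without washing.
2. Inject 0.4–1.0 million cells intravenously, which colonizes ossicles about as well, even without irradiation.
3. Stain blood monthly for human CD45, CD3 and myeloid markers. Increase welfare checks if human T cells reach 1%.
4. Analyze each ossicle at about 30 weeks, and treat earlier losses with T-cell expansion as inconclusive.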